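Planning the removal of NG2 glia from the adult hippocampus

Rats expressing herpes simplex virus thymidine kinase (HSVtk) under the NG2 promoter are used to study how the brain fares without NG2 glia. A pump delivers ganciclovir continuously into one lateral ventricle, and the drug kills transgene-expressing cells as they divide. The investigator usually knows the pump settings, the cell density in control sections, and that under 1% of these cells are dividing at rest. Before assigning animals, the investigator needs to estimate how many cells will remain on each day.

At a high dose, predict that about 85% will be gone in one day and over 99% in two. The resting division rate is a poor guide because NG2 glia divide to replace lost neighbors. With drug always present, each round of death probably makes more survivors vulnerable, until virtually all have been exposed. Resist settling on a middle estimate. Even a forecast of 70% loss at two days leaves roughly fifty times too many survivors.

1. Calculate the daily dose in micrograms as concentration (mg/ml) × flow (μl/h) × 24. The high dose is 10 mg/ml at 1 μl/h, or 240 μg daily.

2. Multiply control density by about 0.15 for day one and by less than 0.01 for day two. A starting density of 120 cells per mm² becomes roughly 18, with wide variation, and then about one or fewer.

3. Choose the schedule. Two days at the high dose clears the cells before lost oligodendrocyte production matters. A twentyfold lower dose reaches a similar endpoint in about a week, so partial depletion requires piloting lower doses with early sampling.

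4. Count cells positive for both NG2 and Olig2, since debris and pericytes also stain for NG2. Score hemispheres separately, expecting greater loss on the infused side. A rise in Olig2-positive, NG2-negative cells would suggest marker loss.

5. Give BrdU during infusion to test recruitment into division. Assess specificity with drug-treated wild types, pericyte coverage and blood-brain barrier leakage.

6. Look for secondary damage. At the high dose, expect inflammation within a day and possibly the loss of most hippocampal neurons within two. Slower ablation also costs neurons.

The evidence is limited to one line, and other laboratories' results are mixed, so confirm the timing in a pilot. Do not extend the forecast to distant regions, systemic dosing, drug withdrawal or cells that stay quiescent.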